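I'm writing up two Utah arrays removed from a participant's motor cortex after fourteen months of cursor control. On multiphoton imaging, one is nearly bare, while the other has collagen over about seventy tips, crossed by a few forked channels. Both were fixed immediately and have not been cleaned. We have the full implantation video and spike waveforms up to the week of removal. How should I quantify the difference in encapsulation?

First find out whether that covering predates the implant. Native pia contains collagen and can be pulled over the tips at explantation, so scoring coverage alone could create your entire difference.

Those channels may be vessels. Tile the whole array with second-harmonic imaging and trace them from the tip side. Take one video frame before insertion and another showing the seated array, then transfer the electrode grid to the earlier frame. Mirror your tracing and superimpose it. Corresponding branches indicate original pia. The approach is only lightly tested, so make sure that displaced or rotated tracings agree less well.

Next, pull the waveforms for the matched electrodes. Large spikes argue against failed penetration, and their persistence into the final week supports displacement during removal rather than gradual lifting. Poor signals leave this undecided.

Scar may also be present. Stain nuclei and look for cell-dense collagen descending from the base without clear vessels. Classify coverage as pial, probably fibrotic, or unresolved. Compare the arrays with pia omitted, both including and excluding unresolved electrodes.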